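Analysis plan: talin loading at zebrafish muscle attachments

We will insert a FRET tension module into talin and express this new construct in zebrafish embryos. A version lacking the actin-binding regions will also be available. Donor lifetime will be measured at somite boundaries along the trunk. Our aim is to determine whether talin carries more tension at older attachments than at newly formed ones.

Rationale. Load extends the module, reducing energy transfer and lengthening donor lifetime. Truncated controls therefore usually show higher FRET, as they do for Xenopus E-cadherin and zebrafish VE-cadherin. The order reverses for two nuclear envelope sensors in mouse embryos, which nevertheless respond to relaxation. Automatic subtraction is thus unsafe, and for our untested construct we will expect the usual order and verify it.

Groups. Sensor, truncated and donor-only embryos will be imaged at matched stages under identical conditions. Sensor and truncated groups will each receive vehicle or a contractility inhibitor at a dose suited to zebrafish. Donor alone will define zero FRET.

Lifetime estimation. Whole-field decays will be fitted with two exponentials, or one where adequate, convolved with a Gaussian instrument response and using Poisson likelihood. Any very fast lifetime and the instrument response will then be held constant for individual attachments, keeping the fast tissue signal separate from the sensor's decay.

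Construct comparison. We will compare means, with embryos as replicates. Variance will not be a criterion, because functional sensors and their controls can vary equally. The control should localise to boundaries like the sensor and be stable along the trunk. These checks support regional comparisons without establishing zero force.

Baseline criterion. The relaxation experiment will decide the interpretation. Acceptance requires a control that reads shorter and remains steady while the sensor shifts at least partway towards it. A reversed order with a sensor-only response will restrict reporting to within-sensor differences. Absent responses or matching shifts will postpone any inference about tension.

Reporting. The primary outcome will be the full-length lifetime at older attachments minus that at newer ones. We expect the baseline criterion to be met, and will then also present each age class relative to the truncated mean.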